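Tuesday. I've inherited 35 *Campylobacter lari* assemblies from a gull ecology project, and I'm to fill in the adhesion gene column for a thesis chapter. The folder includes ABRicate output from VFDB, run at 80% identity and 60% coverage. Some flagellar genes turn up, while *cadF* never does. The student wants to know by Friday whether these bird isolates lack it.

Whose *cadF* is in that database? If it's from *C. jejuni*, mine might be too different to register. This screen can miss every *ail* carrier in *Yersinia enterocolitica* while finding other genes and *Y. pseudotuberculosis ail*. I don't know that *cadF* behaves likewise, but flagellar hits or a *C. jejuni* control won't settle it. I'll rerun the same command on a *C. lari* genome known to carry *cadF*, then annotate our assemblies and align candidates to its copy. The column stays "undetermined" until a search recovers that control and annotation agrees.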